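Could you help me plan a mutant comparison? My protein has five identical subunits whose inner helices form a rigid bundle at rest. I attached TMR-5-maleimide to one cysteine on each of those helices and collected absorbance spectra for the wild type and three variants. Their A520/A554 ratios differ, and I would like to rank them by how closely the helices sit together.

Most people would call the highest ratio the tightest bundle. Yet short-tethered rhodamines need room to align, so your loosest variant might stack best. This behavior is not established across proteins, so check the ratio in known conformations.

Base your ranking on homo-FRET instead. Label each protein at 0.05 and 0.5 dye per subunit, matching these levels carefully between variants. Measure anisotropy and calculate r(sparse) − r(heavy). A larger gap indicates closer sites, provided the sparse values agree and mean lifetimes match throughout. Keep the ranking qualitative, and let absorbance simply distinguish states.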